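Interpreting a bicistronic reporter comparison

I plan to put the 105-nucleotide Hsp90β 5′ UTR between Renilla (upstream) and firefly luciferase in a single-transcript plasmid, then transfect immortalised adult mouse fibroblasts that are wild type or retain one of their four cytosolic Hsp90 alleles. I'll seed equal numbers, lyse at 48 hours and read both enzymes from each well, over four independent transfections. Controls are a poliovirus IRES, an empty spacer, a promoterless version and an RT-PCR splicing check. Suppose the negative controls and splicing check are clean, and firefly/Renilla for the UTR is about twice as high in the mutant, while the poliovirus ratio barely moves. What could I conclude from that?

Let's draw one transcript carrying both enzymes. If the mutant takes up more plasmid or accumulates more message, we raise both signals and the ratio stays put. To double it through RNA abundance, we would need extra firefly-only transcripts, and the clean promoterless and splicing controls argue against their main sources.

Next we look at the denominator. Could reduced Hsp90 halve cap-dependent Renilla translation, or alter the folding of either luciferase? Either is conceivable, but we use the same enzymes in the poliovirus construct, so its ratio should move too. It barely does. We would need poliovirus-driven translation to fall in step with Renilla, and even then the UTR would be selectively resisting a general decline.

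So we can conclude that the Hsp90β 5′ UTR supports about twice as much downstream translation relative to cap-dependent translation in the mutant, consistent with increased relative IRES activity that the poliovirus element does not share. The separate luciferase values, ideally per unit of reporter RNA, will tell us whether that is an absolute rise or preserved output. Extending the conclusion to endogenous Hsp90β would require measuring translation of its own message.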